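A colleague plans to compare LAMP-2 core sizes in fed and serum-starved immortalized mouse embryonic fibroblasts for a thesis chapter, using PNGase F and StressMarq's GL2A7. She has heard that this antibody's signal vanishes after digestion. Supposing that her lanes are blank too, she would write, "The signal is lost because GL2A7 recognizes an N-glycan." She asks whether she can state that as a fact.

She cannot. The disappearance is known for these cells and this antibody, but a glycan-dependent epitope is only one possible reason. PNGase F also turns glycosylated asparagine into aspartate, which could disrupt binding. Alternatively, the deglycosylated protein might break down, aggregate or be lost during blotting. All of these would look alike on her membrane.

Because the outcome varies among laboratories, she should also confirm the loss herself. She should process one lysate with and without enzyme, keeping heating and incubation the same, and probe both portions with GL2A7 and with C54H11 for LAMP-1. A GL2A7 core band would let her proceed as planned. Good mock bands and shifted LAMP-1 beside an empty LAMP-2 digest lane would confirm the loss, while revealing nothing about core size. An antibody validated on deglycosylated mouse LAMP-2, ideally against her isoform's cytoplasmic tail, would then be worth trying.

For a confirmed loss, her sentence should read, "GL2A7 did not detect LAMP-2 after PNGase F treatment, possibly because digestion alters its epitope."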